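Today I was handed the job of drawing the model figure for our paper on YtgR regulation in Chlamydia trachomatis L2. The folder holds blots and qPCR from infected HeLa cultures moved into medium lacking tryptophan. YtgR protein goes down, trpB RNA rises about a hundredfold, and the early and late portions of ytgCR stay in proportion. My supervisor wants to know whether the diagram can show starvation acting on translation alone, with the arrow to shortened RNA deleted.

Deleting that arrow would claim that starvation does not cause polarity, and I can't support that yet. The protein and trpB findings stand, since withdrawal is adequate for both. But this medium can give strong derepression, and even persistence, while missing the downstream RNA loss caused by indolmycin or interferon-gamma. Perhaps repression lifts well before charged tRNA runs out. That is an inference, and the treatment difference has only slim support, so I want a direct comparison in our cells.

First, I'll request three arms covering 8 to 28 hours after infection: fed, tryptophan-free with vehicle, and tryptophan-free with 120 µM indolmycin. Leaving tryptophan in would undermine the drug's competitive block of tRNA charging. I'll confirm using interferon-gamma, titrated for HeLa, since 0.5 ng/mL is a HEp-2 dose.

Next, I'll make sure our amplicons bracket the tryptophan triplet and amplify at 95–105% efficiency, then compare 2^(Ct5′ − Ct3′) across arms.

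The deciding check is whether the treatment produces polarity at all. I need ytgD:ytgA to drop below its fed value, which is already about a fifth or less. Without that, a flat ytgCR ratio can't remove anything from my figure. Even if another arm passes, I'm keeping indolmycin, because an operon can shift while a gene within it does not.

Then I'll check equally spaced amplicons in groEL_1, with no tryptophans, and ompA, with scattered ones. Prolonged treatment may polarize ompA, so I'll pilot for the briefest exposure that moves my positive control.

Finally, before writing Rho on the diagram, I'll add 25 µg/mL bicyclomycin for the closing four hours. Restored ytgD:ytgA will tell me it acted, though ytgCR may stay polarized without excluding termination.

If the harsher arms lower the ratio, I'll label the arrow "less downstream RNA under severe limitation." Ratios won't separate decay from termination, and blaming the triplet would require mutating it. For now, the arrow stays dashed.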